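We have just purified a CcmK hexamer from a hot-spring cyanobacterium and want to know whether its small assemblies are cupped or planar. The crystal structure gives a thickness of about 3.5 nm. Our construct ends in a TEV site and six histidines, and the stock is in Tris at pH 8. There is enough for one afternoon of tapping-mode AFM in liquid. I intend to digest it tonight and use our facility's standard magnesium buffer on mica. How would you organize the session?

Skip tonight's digestion. The histidines can anchor your hexamer to mica, while the TEV site adds a flexible spacer that probably lets assemblies cup. Without them the protein may not bind, and forcing it down with magnesium and a larger dose could give planar sheets whatever their preferred shape.

Exchange into MES or phosphate at pH 6.5 with no divalent cations, because histidines are almost uncharged at pH 8. Check which face bears the C-termini, as it will probably point downward.

Put 50–100 ng on fresh mica and follow it for up to an hour, leaving it unfixed. You want scattered patches with exposed mica as your baseline. If none appear, move to pH 6.0 or add protein sparingly, since coverage can rise abruptly.

Look for a layer standing roughly a nanometer above your crystallographic thickness, which suggests tethering. Profile each patch in a single scan and calculate its slope as arctan(rim rise / horizontal distance). Rim relief far below 3.5 nm argues against a second layer, and cupping in isolated patches argues against crowding. Report either outcome as behavior on mica.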